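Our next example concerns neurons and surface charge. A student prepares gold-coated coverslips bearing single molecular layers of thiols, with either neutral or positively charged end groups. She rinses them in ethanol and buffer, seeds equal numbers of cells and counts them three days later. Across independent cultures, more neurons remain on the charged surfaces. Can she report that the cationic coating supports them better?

Yes, she can. With briefly rinsed thiol–acrylate hydrogels, we would first dialyze the cured material, because residues probably seep out and hinder attachment while strong charge masks the harm. But her coating is one molecule thick on solid gold. It has no gel interior to store loose polymer or solvent, and rinsing reaches the whole surface. She should therefore compare live densities in the usual way, treating independent cultures as replicates, and report the difference between coatings with its confidence interval.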